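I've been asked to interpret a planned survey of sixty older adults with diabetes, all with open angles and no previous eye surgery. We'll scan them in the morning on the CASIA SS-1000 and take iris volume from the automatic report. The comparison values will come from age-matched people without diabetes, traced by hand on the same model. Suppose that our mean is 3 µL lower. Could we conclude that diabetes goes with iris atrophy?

The two groups differ in who draws the boundary, as well as in disease. Whenever an edge is hard to see, a program and a trained reader may settle on different places for it, and that steady disagreement passes for a difference between the samples.

Our side has the program. It tends to leave out the iris root and pupil margin, probably because pigment weakens the signal and the margin blends into the lens. That pushes our patients towards apparent atrophy, and sharp images are no protection.

Automatic iris volumes run about 3-3.5 µL low, which is enough to explain the whole supposed gap. I couldn't claim any tissue loss. I'll have our outlines corrected on every slice, out to the ciliary body junction, the pupil margin and the back of the pigment epithelium, and checked by a second reader. Then I'll recompute and compare. If only the reports can be kept, I'll add 3-3.5 µL, label the results as estimates, and see whether any conclusion survives corrections from 0 to 8 µL.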